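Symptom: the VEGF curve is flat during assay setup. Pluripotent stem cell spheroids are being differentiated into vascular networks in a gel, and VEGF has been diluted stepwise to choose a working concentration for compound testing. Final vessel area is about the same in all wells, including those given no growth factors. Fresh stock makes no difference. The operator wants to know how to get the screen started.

Likely cause: These mixed cultures probably make their own growth factors, so there may be no half-maximal dose to find. Adding VEGF and FGF2 favors outward sprouting over assembly within the spheroids, with little effect on final coverage.

Check: Image around day 6. Extra sprouts in supplemented wells show that the factors are working.

Remedy: Stop titrating and run the whole compound set in two media from day 2 to day 12. Use basal medium for one, and add 50 ng/mL VEGF and 20 ng/mL FGF2 for the other. Place them on the same plate with separate vehicle controls. Normalize and set thresholds within each medium, then accept hits from either.

Do not simply discard the supplements as unnecessary. Notch inhibition with DAPT can leave only rounded endothelial cells when they are present, yet allow normal coverage by thinner, shorter vessels when they are absent. Using only supplemented medium can instead understate BMP inhibition.

These patterns have limited support across cell lines, so pilot 20 µM DAPT in both media before scaling up.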